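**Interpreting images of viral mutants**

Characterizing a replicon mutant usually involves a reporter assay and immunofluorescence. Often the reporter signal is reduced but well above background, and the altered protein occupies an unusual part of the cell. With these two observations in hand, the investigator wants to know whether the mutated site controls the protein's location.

Weak replication can itself change a staining pattern. The essential comparison is therefore with other mutants that replicate equally weakly.

Select preferably two, altered in a functionally separate region. At imaging time, calculate relative replication by dividing luciferase by its four-hour value, then by the corresponding wild-type ratio. Confirm that viral protein has fallen similarly too.

Image these controls alongside the test mutant, wild type and a polymerase-dead background control. In randomly selected positive cells, measure each punctum's shortest distance to the nuclear outline, and count puncta separately. Compare per-cell summaries across independent experiments. A change absent from the matched controls is not explained by reduced replication alone, whereas a shared change leaves specificity unproven. Neither result shows that mislocalization causes the replication defect.

Removing replication by plasmid expression is a useful complement, but both normal and abnormal results require confirmation in replicating cells. Certain hepatitis C NS5A mutants, for example, cluster from plasmids but not in replicons. Findings differ between laboratories, so test whether the two systems agree for your protein.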